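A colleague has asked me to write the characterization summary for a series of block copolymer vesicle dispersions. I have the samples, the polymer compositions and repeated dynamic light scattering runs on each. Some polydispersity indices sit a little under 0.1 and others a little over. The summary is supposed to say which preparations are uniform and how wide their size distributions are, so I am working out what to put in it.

I cannot draw a line at 0.1 and call everything beneath it uniform. The index is extracted from a subtle feature of a signal dominated by the strongest scatterers. A broad mixture can pass while a tighter sample fails, and repeating the run won't expose that. Since √PDI may overshoot or undershoot the real spread, I won't quote it.

What I need first is TEM on every preparation, to see whether other shapes accompany the vesicles. The widths should then come from small-angle X-ray scattering on roughly 1% w/w dispersions, covering q below π/R, with R measured to the membrane's midpoint.

I will fit vesicles with one Gaussian for R and another for thickness T, allow for smearing, and set the stabilizer's Rg to √(contour length × Kuhn length/6). The standard deviation of R divided by its mean will decide the ranking. Comparing 2(R + T/2 + 2Rg) with the z-average will check the diameter, though not the uniformity.

Until that is done, my summary will give z-averages and PDIs and explicitly leave both questions open.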